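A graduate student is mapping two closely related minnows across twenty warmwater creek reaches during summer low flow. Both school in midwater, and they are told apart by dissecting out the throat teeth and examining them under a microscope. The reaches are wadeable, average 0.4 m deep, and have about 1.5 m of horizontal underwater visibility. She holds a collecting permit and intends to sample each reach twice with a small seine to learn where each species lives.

**Question 1. When is a small seine a poor first choice for stream minnows, and is this such a case?**

It is a poor choice when the fish swim in the open, visibility exceeds about 1 m, and the species can be recognized underwater. Snorkeling then often produces double or triple the detections, and it keeps an edge near the visibility limit because haze lowers netting success as well. Here, however, identification depends on throat teeth. A snorkeler could watch a whole school without obtaining one usable record of either species. The student needs specimens, so she should seine as planned.

**Question 2. How should she carry out the sampling?**

She should lay out reaches of 100 to 200 m and net the available wadeable habitats with consistent effort, completing both visits in the same season. On each occasion she should write down clarity, depth, velocity and temperature. Within her permit, she should humanely euthanize and preserve fish from several hauls, since one school may not contain both species. Every jar needs its reach and date. After dissection, she scores each species as detected or undetected on each visit, keeping the visits separate so that detection can be estimated.

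**Question 3. One species never appears in the jars from a certain reach. What can she conclude?**

That depends on how easily it is missed. She should fit an occupancy model with the logit of detection probability depending on species, clarity, depth, depth squared, velocity and temperature. Given per-visit detection p, an occupied reach yields nothing in k independent visits with probability (1 − p)^k. Supposing p is 0.4, two visits miss it 36% of the time and five about 8% of the time. She should inspect the uncertainty around her own estimate, and add visits or another capture method wherever a miss remains plausible.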